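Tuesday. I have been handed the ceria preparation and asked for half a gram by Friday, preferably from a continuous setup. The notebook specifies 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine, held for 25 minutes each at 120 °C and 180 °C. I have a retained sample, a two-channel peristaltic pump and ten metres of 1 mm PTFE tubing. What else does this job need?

My first thought is to pump the mixture straight through, but the particles would plug it. I need water as a carrier. It will boil in both baths, which tempts me to order a regulator. Yet the steam is apparently what shoves the droplets through, so I will run unpressurized.

I will tee 1.5 mL/min of water into 2 mL/min of precursor before any heating. Three metres go in each bath and three more cool the stream, with no attempt to reproduce the holds. The outlet gets tied into a vented flask behind the hood shield. Boiling spoils calculated residence times, so I will time a tracer.

At something like 16 mg/min of powder, an hour should leave a margin. I will wash the lower phase's solid with ethanol and cyclohexane and run thermogravimetry, since only about four fifths will be oxide.

I should warn everyone to expect similarly shaped crystals about twice as large, and verify that against the retained sample by diffraction and microscopy. Fouling over long runs is unknown, so I will compare ten-minute fractions.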